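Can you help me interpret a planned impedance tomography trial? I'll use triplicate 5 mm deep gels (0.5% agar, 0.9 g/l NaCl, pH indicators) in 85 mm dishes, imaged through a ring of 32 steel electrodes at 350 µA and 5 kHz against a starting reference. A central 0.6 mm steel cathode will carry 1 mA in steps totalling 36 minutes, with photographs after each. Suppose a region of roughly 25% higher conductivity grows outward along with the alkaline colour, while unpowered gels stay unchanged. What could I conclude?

My first thought is that current also heats the gel. At about 2% per degree, I would need roughly 12°C to explain this signal. I estimate a gel resistance near 1 kΩ, so 1 mA dissipates about 1 mW, or 2 J overall. That warms 28 mL by about 0.02°C, and the centre by a few tenths at most, which is far too little.

Could the other materials contribute? Agar carries little charge, and indicators at ordinary concentrations add little beside 15 mM salt. The steel cathode is protected from dissolving, its hydrogen bubbles would lower conductivity, and the 5 kHz imaging current causes essentially no net electrolysis. If the ring carries the return current, corrosion could disturb the image edges, but would hardly produce a central zone tracking the colour.

Meanwhile, 2.16 C generates about 22 µmol of hydroxide. A few millimolar is enough for a 25% rise, so this could cover a zone roughly 2 cm in radius.

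I would conclude that the tomography tracks the spreading alkaline electrolysis zone, through highly mobile hydroxide and the accompanying sodium. The images measure conductivity, so assigning actual pH values would need calibration.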